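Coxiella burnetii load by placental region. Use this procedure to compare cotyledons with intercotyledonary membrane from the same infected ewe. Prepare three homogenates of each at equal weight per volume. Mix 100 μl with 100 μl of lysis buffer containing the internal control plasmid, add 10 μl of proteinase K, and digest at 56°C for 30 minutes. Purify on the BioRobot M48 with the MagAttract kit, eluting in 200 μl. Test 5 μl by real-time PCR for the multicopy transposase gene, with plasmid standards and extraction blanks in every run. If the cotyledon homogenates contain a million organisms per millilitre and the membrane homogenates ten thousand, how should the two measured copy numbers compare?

The cotyledon samples should give about 100 times as many copies as the membrane samples, crossing threshold roughly 6.6 cycles earlier at near-100% efficiency. Both should be clearly positive.

A 100 μl portion of cotyledon homogenate contains 100,000 organisms, and the same volume of membrane homogenate contains 1,000. Each reaction receives one fortieth of the eluate, giving 2,500 and 25 genome equivalents respectively at complete recovery. The transposase copy number varies between strains, but tissues from one ewe should carry the same strain, so it cancels in the ratio. Taking 20 copies per genome as an illustration, the reactions would contain about 50,000 and 500 targets.

Magnetic-bead extraction on the robot may recover somewhat less DNA than a manual column. To alter this comparison, however, the loss would have to differ substantially between the tissues or push the membrane samples down to the detection limit. Both go through the same digestion and purification at the same tissue concentration, so proportional losses should be similar. Even if only a tenth of the DNA were recovered, the illustrative reactions would hold 5,000 and 50 targets, both readily detectable and still 100-fold apart. The internal control passes through extraction with each sample and would reveal a marked difference in purification or inhibition. Use it mainly to judge the weaker samples if abundant target suppresses its late signal in the cotyledons, and rely on the standard curve for target quantities.

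Multiply copies per reaction by 400 to obtain measured copies per millilitre of homogenate. Average the three log-transformed values for each region and report the difference with its spread. Allowing for ordinary homogenisation and pipetting variation, expect the cotyledon load to be about two log10 units higher.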